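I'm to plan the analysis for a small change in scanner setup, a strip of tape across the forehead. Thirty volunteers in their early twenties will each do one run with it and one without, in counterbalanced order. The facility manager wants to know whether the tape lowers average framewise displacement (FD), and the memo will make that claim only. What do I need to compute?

My first thought is whether an average is too crude. It would be if I were using it to rule out motion behind a group difference in connectivity. In young adults' long multiband scans, magnitude accounts for only around half the variance of FD features, and I would want about five principal components to cover spikiness, frequency content and autocorrelation too.

But this memo asks about average displacement itself. Mean FD is the outcome, and it isn't standing in for anything else. Whatever the tape does to the rhythm of movement, the mean answers the manager's question.

So I'll calculate mean FD identically for every run, before any censoring, and subtract each volunteer's untaped value from the taped one. I'll plot the thirty differences and report their mean in millimeters with a 95% confidence interval. A paired t-test will do, or a paired permutation test if a few differences are extreme. If the interval lies below zero, I'll write that the tape lowers average displacement.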